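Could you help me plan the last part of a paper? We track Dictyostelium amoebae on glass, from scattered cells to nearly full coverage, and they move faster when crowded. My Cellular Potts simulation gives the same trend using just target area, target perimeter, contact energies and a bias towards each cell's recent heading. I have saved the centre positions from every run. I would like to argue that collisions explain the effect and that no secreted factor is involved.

Your ingredients include propulsion, but nothing that guarantees an amoeba stays in one piece. When pushed into a crowd, a simulated cell may split and filter through its neighbours while its centre traces a convincing, fast track. Forbidding this can turn acceleration into slowing, so work in this order.

1. Export the pixel labels and view crowded runs with one colour per amoeba. Count connected components, joining pieces across periodic edges, and plot the share of broken cells against coverage.
2. Run the decisive control by repeating every coverage with a connectivity constraint and otherwise identical settings.
3. Check that solitary amoebae still crawl realistically, and retune if necessary. Vary propulsion and contact energies, since the extent of this problem is not established.
4. Drop this model's explanation if the acceleration goes away with the splitting. If it remains, compare persistence time against density in the model and the movies.

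Even success would show only that contact is sufficient. Ruling out a secreted factor takes bench experiments.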